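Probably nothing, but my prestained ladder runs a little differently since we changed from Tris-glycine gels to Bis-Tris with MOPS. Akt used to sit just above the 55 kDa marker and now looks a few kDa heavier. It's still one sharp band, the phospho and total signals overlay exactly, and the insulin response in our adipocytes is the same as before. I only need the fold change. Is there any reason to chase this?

No, there's no reason to chase it. The dyes on prestained markers affect their mobility differently depending on the gel's pH and running buffer, so an apparent shift of a few kDa is expected when you move from Tris-glycine to Bis-Tris with MOPS. Akt normally runs at around 60 kDa, and one sharp band with matching phospho and total signals and the usual insulin response is good evidence that you're measuring the same protein.

Your fold change depends on band intensity, so carry on normalizing phospho to total Akt, with basal and insulin samples on the same gel.

When you label the figure, check the ladder manufacturer's chart for the Bis-Tris/MOPS values. The band you know as 55 kDa may be listed nearer 50 in that system, which would account for what you're seeing.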